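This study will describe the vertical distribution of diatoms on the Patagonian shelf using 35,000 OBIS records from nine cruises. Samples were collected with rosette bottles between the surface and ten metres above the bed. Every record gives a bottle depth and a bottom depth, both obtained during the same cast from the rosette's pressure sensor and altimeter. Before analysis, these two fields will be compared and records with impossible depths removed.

Depth screening will use straightforward exclusion. Heavy losses are a concern when pooled shelf records are judged against a bathymetric grid, since a pixel may misrepresent the bottom where a sample was actually taken. Here the bottom was measured on the same cast as the sample. Neither grid resolution nor position error enters the comparison, so a bottle listed beneath the bed indicates a recording error.

We will confirm that both fields are in metres and positive downward, then calculate d = bottle depth − bottom depth. Records with d > 0 will be excluded, and their number will be reported. All others will enter the analysis as water-column samples, grouped by cruise and sampling depth.

We expect very few exclusions. Because experience with depth screening varies among datasets, we will verify this by counting failures for each cruise. If they cluster, we will consult that cruise's cast logs for swapped columns or unit mistakes before finalising the table.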